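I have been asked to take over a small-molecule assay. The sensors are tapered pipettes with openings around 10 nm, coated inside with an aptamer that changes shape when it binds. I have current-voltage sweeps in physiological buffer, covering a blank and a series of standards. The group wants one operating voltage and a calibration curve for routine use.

My instinct is to take whichever polarity gives more current, but that assumes binding scales conductance equally in both directions. I need to think about what the DNA does.

A shrinking layer packs its charge more densely, which strengthens rectification: the big current grows and the small one falls. It is also thought to become less permeable to ions, pulling both down. The big current may therefore barely move, while the small one gets both reductions. Swelling reverses everything and raises the small current.

So I will locate the low-current branch in the blank sweep. It should be near +0.5 V, with the inner electrode referenced to the bath. There I will calculate (|I| − |I0|)/|I0| for every standard, where I0 is the blank current. I should be prepared for changes of only about a tenth, and let the standards define the working range.

This picture rests on just two aptamers, so I will plot the other polarity too. I also need a scrambled-sequence pipette, which should stay flat at both.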